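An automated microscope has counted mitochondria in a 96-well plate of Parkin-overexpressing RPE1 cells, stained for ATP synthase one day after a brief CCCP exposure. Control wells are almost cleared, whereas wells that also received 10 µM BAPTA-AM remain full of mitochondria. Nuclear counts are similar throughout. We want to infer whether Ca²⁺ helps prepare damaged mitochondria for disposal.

The usual approach attributes the whole difference between wells to a mitophagy-specific step. Its flaw is the assumption that the chelator leaves general autophagy working.

As a rough model, write the clearance rate as R = S × A, where S represents the mitochondria-specific steps and A represents shared autophagic degradation. Dividing treated values by vehicle values gives

R/R₀ = (S/S₀) × (A/A₀).

The microscope reflects only the product, so halving A looks the same as halving S. Because 10 µM BAPTA-AM can bring A close to zero, clearance at that dose may say nothing about S. We need a dose at which A/A₀ is near one.

LC3-II offers a way to estimate A, but its abundance reflects both production and destruction. Blocking destruction with bafilomycin A1 makes the amount that would have been degraded accumulate. Hence

flux = LC3-II with bafilomycin − LC3-II without bafilomycin.

The procedure follows from this.

1. Expose cells to vehicle or 2.5, 5 or 10 µM chelator for 3 h, both with and without 10 µM CCCP, matching the loading used for imaging.
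2. Add 200 nM bafilomycin to one of each pair of wells for about the last 2 h.
3. Immunoblot, normalize LC3-II to a loading control, and subtract.
4. Divide each flux by its vehicle counterpart to estimate A/A₀. Keep only doses near one in both CCCP conditions.
5. Using those doses, wash after the pulse, wait 21 h, and count the fraction of cells with over five mitochondria.

Extra retention now points toward S. If none remains, chelation has not demonstrated specificity.

Expect a usable dose around 5 µM, with weaker inhibition. That figure has narrow support, so inspect the uncertainty in your own ratio. Finally, a fall in S could still be off-target, so test it by silencing the mitochondrial Ca²⁺ uniporter or all three IP3 receptors.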